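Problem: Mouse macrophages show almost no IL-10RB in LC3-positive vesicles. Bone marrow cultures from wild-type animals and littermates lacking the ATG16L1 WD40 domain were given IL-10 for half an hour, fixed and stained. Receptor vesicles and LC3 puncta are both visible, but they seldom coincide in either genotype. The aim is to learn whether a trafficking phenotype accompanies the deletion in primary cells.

Most people first add more cytokine or switch antibodies. Neither addresses the likely cause, which is that each receptor vesicle spends too little time with LC3 to be caught at fixation.

Slow that passage with bafilomycin A1. Give both genotypes 75–100 nM in complete medium for one to two hours, then add about 50 ng/ml IL-10 with the drug still present. Fix after 30 minutes in 100% methanol at −20°C for five minutes. Score the fraction of receptor vesicles carrying LC3 in each cell. Report total vesicles too, since WD40 loss can lower them.

Do not reject the drug because the phenotype involves the WD40 domain. It does suppress LC3-associated phagocytosis, which needs that domain, but IL-10RB overlap becomes visible under it and remains WD40-dependent.

Support comes from engineered cells with added LC3B, so test these starting conditions in your macrophages. Include a drug-only well, and shift one image channel to estimate chance overlap with accumulated autophagosomes. If wild-type cells stay at chance, the comparison remains inconclusive.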